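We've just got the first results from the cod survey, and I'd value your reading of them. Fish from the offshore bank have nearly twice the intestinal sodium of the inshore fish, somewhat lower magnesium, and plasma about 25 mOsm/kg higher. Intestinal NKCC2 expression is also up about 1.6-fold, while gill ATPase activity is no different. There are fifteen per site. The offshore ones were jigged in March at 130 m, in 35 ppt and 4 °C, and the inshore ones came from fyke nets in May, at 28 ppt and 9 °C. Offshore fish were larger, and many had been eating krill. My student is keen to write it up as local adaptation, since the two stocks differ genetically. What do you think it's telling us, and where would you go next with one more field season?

My best reading is that you're seeing the effects of environment, feeding and capture. Local adaptation is possible, but stock is confounded with salinity, temperature, season, size and gear, so these data can't show it.

Higher salinity means more drinking and salt absorption, which fits the NKCC2 increase and needn't alter gill ATPase. But greater water absorption should lower sodium and concentrate magnesium, so I suspect feeding or capture for the gut ions. Krill bring in salt and a meal dilutes the magnesium. Hauling a fish up quickly can probably do the same by forcing seawater into the gut. Salinity, cold and being hauled from 130 m could together explain the plasma difference.

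First, compare fed and empty offshore fish, and check for size trends within each site. If empty fish resemble the inshore ones, diet probably explains much of the gut result. If their sodium stays high and anterior gut osmolality is well above plasma (at rest they nearly match), suspect seawater.

I'd spend the season on a common garden experiment. Collect similar sizes from both stocks, genotype them, and hold each at 28 and 35 ppt in replicate tanks at one temperature for four to six weeks, fasting them before sampling. Sample a few on deck for comparison. Persistent differences between stocks would be suggestive, though demonstrating inheritance takes reared offspring. If you can't hold fish, sample both sites in the same month with the same gear, and report the ions as post-capture values, since the ascents still differ.

Meanwhile, your student can write this up as field variation with those confounds stated, and adaptation as the hypothesis to test.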